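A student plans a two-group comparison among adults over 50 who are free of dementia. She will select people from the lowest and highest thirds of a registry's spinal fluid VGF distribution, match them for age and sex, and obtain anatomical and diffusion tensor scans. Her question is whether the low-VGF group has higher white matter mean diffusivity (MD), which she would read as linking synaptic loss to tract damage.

Most people would first compare group means within a mask of fractional anisotropy above 0.25, perhaps adjusting for vascular risk.

**1. What does that miss?** It misses dependence on ventricular size. In cross-sectional data from such adults, associations between VGF and MD weaken and mostly lose significance once ventricular volume is included, even with those precautions. Grouping people by VGF offers no protection, so she should expect the same here.

**2. Why does it happen?** The cause is unsettled. Bigger ventricles might dilute VGF while fluid in nearby voxels inflates MD. Alternatively, neurodegeneration might lower VGF, injure tracts and expand the ventricles, so that adjustment discards true signal. Comparing models cannot decide between these accounts, and the recommended analysis is the same under both.

**3. What should she do?** She should regress ventricular volume on intracranial volume and standardize the residual. Next she should model MD from group and covariates, then add that residual for the same people. A difference that shrinks and whose interval includes zero should be described as inseparable from ventricular enlargement. She should report both group differences with confidence intervals.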